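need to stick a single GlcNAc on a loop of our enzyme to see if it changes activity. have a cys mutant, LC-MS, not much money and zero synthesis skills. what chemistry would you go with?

I'd convert the cysteine to dehydroalanine with 2,5-dibromohexanediamide (DBHDA), then add 1-thio-β-GlcNAc. Both can be bought, and the product closely mimics serine O-GlcNAc. Get the sugar with free hydroxyls, and check that your enzyme has no other exposed or catalytic cysteines, as these can react too.

Reduce with DTT and desalt into 50 mM phosphate, pH 8, at about 1 mg/mL. Add roughly 100 to 200 equivalents of DBHDA from a fresh DMF stock, leave for 30 minutes at room temperature, then warm to 37 °C for one to three hours until LC-MS shows a 34 Da loss. Desalt, add about 50 mM thiosugar at pH 8, and incubate at 37 °C for a few hours. Look for 203 Da above the cysteine mutant, then desalt again.

Assay it beside the cysteine mutant, a mercaptoethanol adduct and wild type taken through the same steps, so you can separate the sugar's effect from the treatment's.

The catch is that you get a D/L mixture at that residue, which can itself disturb a loop. If activity changes, or your enzyme dislikes 37 °C, use GlcNAc iodoacetamide directly on the cysteine. It takes one step at room temperature and preserves the backbone, at the price of a longer, unnatural linker.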